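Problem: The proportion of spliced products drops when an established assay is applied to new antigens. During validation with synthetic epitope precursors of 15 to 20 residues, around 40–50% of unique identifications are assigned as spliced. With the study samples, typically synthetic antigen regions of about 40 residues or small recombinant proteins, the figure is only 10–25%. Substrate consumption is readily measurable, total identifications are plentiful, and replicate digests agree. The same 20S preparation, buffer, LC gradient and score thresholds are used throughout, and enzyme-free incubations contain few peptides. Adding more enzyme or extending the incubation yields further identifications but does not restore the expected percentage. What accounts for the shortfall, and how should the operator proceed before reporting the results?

Most likely nothing has failed: 40–50% is a property of short substrates and should not be expected of longer antigens.

1. Substrate ends probably inflate splicing. Fragments retaining an original end need only one cut, are abundant and seem to feed splicing preferentially. Longer substrates add interior but no ends, so they mostly add ordinary peptides, which also outcompete weak spliced ions for fragmentation.

2. Molar concentration may differ. At equal mass loading, short precursors supply more molecules, favouring splicing between them (trans splicing).

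3. The search may penalise longer sequences. Check whether limits on intervening distance exclude candidates, and estimate false discovery rates separately for spliced and ordinary peptides, since identical thresholds do not give identical error rates.

Reanalyse the existing data first. Search undigested substrate for faulty precursors, especially deletions, and exclude products sharing their junctions, since digested impurities mimic splicing despite clean controls. Then calculate the spliced share separately for internal products and those containing the substrate's first or last residue. If both shares hold steady while terminal products become proportionally rarer with length, ends explain the drop.

Otherwise, check loading calculations and search settings, then digest a short precursor alongside a longer antigen containing it, at perhaps 10 and 40 µM, sampling at similar consumption. A gap that closes at matched molarity implicates concentration, while a persistent one points to length or sequence context. Mixing labelled and unlabelled substrate can confirm trans splicing.

Stop increasing enzyme or time, which encourages product reprocessing. Report terminal and internal counts and percentages per substrate, with length, molarity and consumption. Confirm key spliced peptides with synthetic standards and independently synthesised substrate. State that the percentage measures sequence diversity rather than abundance.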